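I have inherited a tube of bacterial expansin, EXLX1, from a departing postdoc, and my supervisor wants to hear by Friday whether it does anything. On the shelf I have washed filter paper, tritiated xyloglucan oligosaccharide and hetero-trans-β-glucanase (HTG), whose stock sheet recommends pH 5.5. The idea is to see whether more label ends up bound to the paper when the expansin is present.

That sheet tells me where HTG is fastest, but I need the widest gap between tubes with and without expansin. At 5.5 the gap practically vanishes, so I could wrongly declare this protein dead. I expect most stimulation at 4.5 and some at 6 and 6.8.

The evidence is slim, so I'll try all four, subtract inactive-enzyme blanks, and pick the best repeatable ratio of plus-expansin to minus-expansin counts. Bovine serum albumin goes into everything. Real stimulation tolerates plenty of it, and without it I might merely be measuring added protein.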